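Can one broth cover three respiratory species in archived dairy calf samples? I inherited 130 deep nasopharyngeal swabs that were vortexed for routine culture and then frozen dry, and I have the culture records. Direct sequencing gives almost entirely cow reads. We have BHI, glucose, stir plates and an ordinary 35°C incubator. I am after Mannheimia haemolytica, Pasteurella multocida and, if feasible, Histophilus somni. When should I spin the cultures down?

The natural first move is to give up on *H. somni* for lack of CO₂ and supplements, then spin down once growth levels off. Both decisions could cost you detections. *H. somni* can increase from swabs like yours in aerated glucose BHI, but it does so late. Expect *M. haemolytica* to flatten at roughly 8 hours, total 16S at 10, and the other two to crest around 14.

Those times are provisional, so use your records to pick positives and negatives for every species. Give each swab head 14 mL of BHI plus 1% glucose, an air-permeable cover and vigorous stirring at 35°C. Spin down 1 mL at setup and every second hour from 8 through at least 16. Quantify the three species and 16S by qPCR with matched DNA input.

Judge each species from its own culture-positive curve, since mixing in noncarriers can hide the rise. Process the archive at the best shared high point, provided that positives stand clear of negatives. Do not interpret the read proportions as original abundance.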